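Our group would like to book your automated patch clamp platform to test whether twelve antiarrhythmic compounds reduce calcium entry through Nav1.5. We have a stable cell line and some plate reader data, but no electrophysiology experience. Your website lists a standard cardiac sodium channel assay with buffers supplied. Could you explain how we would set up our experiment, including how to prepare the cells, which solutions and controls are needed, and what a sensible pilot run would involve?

The standard assay measures sodium current, so your question needs custom solutions and a feasibility pilot. Calcium current through Nav1.5 is tiny and may be below the platform's resolution.

1. Send us your cell line details, compound list and plate reader data. Calcium dye signals can also reflect indirect effects of sodium entry.
2. Supply mycoplasma-free Nav1.5 and parental cells. Harvest gently with Accutase at 60 to 80% confluence, aiming for single cells with over 90% viability.
3. Provide compounds as 10 to 30 mM stocks, allowing a matched final DMSO concentration of 0.3% or less.
4. Begin the pilot with standard buffers to confirm good seals and nanoamp sodium currents.
5. Test a sodium-free NMDG bath containing 10 to 20 mM calcium, stepping from −120 mV to between −60 and 0 mV. Wash thoroughly, because residual sodium mimics the signal.
6. Use NMDG, an impermeant cation, inside too: 150 mM NMDG, 4 mM MgATP and 5 mM EGTA, at pH 7.3 with HCl. Cesium, potassium or sodium in standard internals flows out through Nav1.5 and may hide the inward calcium current. We would need to check that seals hold in this fluoride-free solution.
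7. Include vehicle, parental cells, 30 µM tetrodotoxin to block Nav1.5, and magnesium substituted for calcium.

Allow one or two pilot days. If a stable, calcium-dependent, tetrodotoxin-sensitive current reaches about five times the noise, proceed to all twelve compounds at five concentrations, with at least five cells each. Otherwise, screen them in the standard assay and test the best two or three on calcium current by manual patch clamp.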